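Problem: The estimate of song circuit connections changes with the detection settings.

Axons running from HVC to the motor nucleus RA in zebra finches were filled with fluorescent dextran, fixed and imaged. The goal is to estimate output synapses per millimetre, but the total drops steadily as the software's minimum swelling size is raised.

The usual first fix is to keep only large swellings. However, even these may lack synapses, and no setting finds synapses on smooth shaft. Borrowing a mouse correction is unsafe too, because results conflict even among mouse preparations.

Test your finch axons with matched electron microscopy. Multiply swellings per millimetre by the fraction that prove synaptic, then divide by the fraction of all presynaptic sites that the software found. If this is impractical, publish the uncorrected varicosity density and show how the estimate moves across explicitly assumed values of both fractions.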